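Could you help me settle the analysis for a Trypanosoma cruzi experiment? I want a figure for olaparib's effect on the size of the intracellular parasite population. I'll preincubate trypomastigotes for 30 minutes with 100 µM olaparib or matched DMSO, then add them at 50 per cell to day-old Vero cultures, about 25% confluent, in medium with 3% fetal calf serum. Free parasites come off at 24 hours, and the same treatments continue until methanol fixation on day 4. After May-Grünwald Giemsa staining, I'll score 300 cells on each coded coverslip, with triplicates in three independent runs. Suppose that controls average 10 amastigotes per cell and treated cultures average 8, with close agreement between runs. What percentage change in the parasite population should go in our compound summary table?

A fall from 10 to 8 is a 20% reduction in amastigotes per cell. The population, however, is that ratio multiplied by the number of host cells, and scoring a fixed 300 cells does not measure the second term.

Cultures starting at 25% confluence have room for roughly two doublings, and Vero cells still divide in 3% serum. Olaparib at 100 µM is far above the concentrations that inhibit mammalian PARP, so four days of exposure will probably slow host growth. Control cells would then spread their parasites among more daughters than treated cells do. The distortion could easily exceed the measured effect. If treated coverslips ended with half as many cells, their population would be 0.8 × 0.5 = 0.4 of control, a 60% reduction. Matched DMSO and agreement between runs would not expose this.

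No population percentage can therefore be entered from these counts alone, and the true reduction is probably greater than 20%. Host cells should be counted in random fields of known area on the same coverslips. The percentage change is then 100 × (0.8 × treated density/control density − 1). Host density should be reported alongside it, since losing host cells can also remove parasites without any direct antiparasitic action.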